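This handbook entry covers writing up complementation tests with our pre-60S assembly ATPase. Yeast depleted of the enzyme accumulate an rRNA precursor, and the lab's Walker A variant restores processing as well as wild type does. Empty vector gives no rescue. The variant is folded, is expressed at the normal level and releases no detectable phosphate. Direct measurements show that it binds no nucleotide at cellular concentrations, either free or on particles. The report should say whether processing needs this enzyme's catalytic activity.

1. Check the binding record. Rescue can mislead when a seemingly inactive mutant splits one ATP and retains the products. This variant binds no nucleotide, so that concern does not apply.

2. Calculate mature/(mature + precursor) for variant, wild type and empty vector. The vector sample accounts for processing by leftover endogenous enzyme.

3. Confirm the rescue in independent transformants to exclude a clone-specific effect.

4. Report that this enzyme's ATP hydrolysis is dispensable for processing under these conditions. No single-turnover experiment is needed, because the variant cannot split what it does not bind.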